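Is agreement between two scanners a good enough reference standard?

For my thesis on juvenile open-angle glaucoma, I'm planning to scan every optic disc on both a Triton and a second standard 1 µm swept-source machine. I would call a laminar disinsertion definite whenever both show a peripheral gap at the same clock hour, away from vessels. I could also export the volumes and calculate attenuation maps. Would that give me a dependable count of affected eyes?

Best answer: It will give you a good candidate list, but two scanners can share one error. In glaucoma, conventional instruments of this type sometimes show a steep dark band alongside the lamina where tissue is really returning light. Their detection is polarization-dependent and misses it. The band can turn up on both machines, on a run of B-scans and en face, and frame averaging won't clear it. Your attenuation maps would be calculated from the same deficient signal, so they would keep it too.

Spend the second imaging session on polarization-diversity OCT instead. Here is the workflow.

- Flag peripheral gaps on the Triton, excluding noise and vessel shadows as you intended. Expect most of these to hold up.
- Acquire a dense volume of each flagged disc with both orthogonal detection channels. Use 512 × 256 A-scans in a 6 × 6 mm field, with the reference power balanced between channels.
- Keep the complex data, E1 and E2. Adding them before taking the squared magnitude, |E1 + E2|², gives a stand-in for conventional OCT. Taking the squared magnitudes before adding, |E1|² + |E2|², gives the polarization-independent image.
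- Track down the Triton gap in the stand-in first. You need to know that you are in the right place before a missing gap means anything.
- Hold the position fixed and change to the independent image, checking B-scans and en face. If tissue signal appears, the gap was an artifact. If it is still empty and unshadowed, you have a probable structural defect.

That last comparison should be your reference standard. In the thesis, count as disinsertions only the gaps that pass it. For anyone who misses the session, state which devices you used and put "Suspected laminar disinsertion; birefringence artifact not excluded," even when both conventional scanners agree.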